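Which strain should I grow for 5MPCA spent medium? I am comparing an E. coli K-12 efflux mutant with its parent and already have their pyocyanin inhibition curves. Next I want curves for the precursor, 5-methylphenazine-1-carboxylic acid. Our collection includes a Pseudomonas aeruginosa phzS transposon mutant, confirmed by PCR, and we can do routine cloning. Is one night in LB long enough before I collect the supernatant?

Best answer: The producer matters most here. Although the pathway diagram suggests otherwise, overnight phzS mutant supernatant can be nearly devoid of 5MPCA, for reasons still unsettled. Your efflux mutant could simply respond to other Pseudomonas products.

Put constitutively expressed phzA-G, phzM and phzS on a low- to medium-copy plasmid in K-12, with a frameshift at nucleotide 998 of phzS. Keep that nearly complete gene, as leaving it out has not been tested. Sequence the construct, and prepare empty-vector, phzA-G-only and intact-pathway controls.

Give them one night in LB, shaking at 30 °C. Dropping selection lowers yield, so use an antibiotic both targets tolerate and equalize carryover. Pellet for five minutes at 7,000 × g, then use a 0.22 µm filter.

Not every lab sees the same behavior, so mix an aliquot 1:1 with methanol and confirm m/z 239.0815 within 10 ppm by positive-mode LC-MS.

Bring every filtrate to 5 mM dithiothreitol right before use, which increases potency, and test the reductant separately. Aerate well, expect to need half-strength or stronger filtrate, and credit effects to 5MPCA and its red derivatives together.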